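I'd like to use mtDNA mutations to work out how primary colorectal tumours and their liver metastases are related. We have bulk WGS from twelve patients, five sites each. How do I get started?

Start by calling mtDNA variants in your existing WGS, but plan to map them onto a tree built from the nuclear mutations. A colorectal tumour usually carries only a few detectable mtDNA mutations against thousands of nuclear ones, so mtDNA can support a branch but will rarely resolve five sites alone.

I'd take two patients through these steps first:

- Run GATK's mitochondrial Mutect2 workflow on every sample, aiming for at least 1,000× on chrM. Check contamination with Haplocheck and confirm that haplogroups match within each patient.
- Identify inherited variants using matched normal, preferably blood. Without a normal, treat variants shared by all sites as being of uncertain origin.
- Pool each patient's candidates and recount reads at all five sites, with base and mapping qualities of at least 30. I'd require over 5% in one site, then accept about 0.5% elsewhere if clearly above the background in other patients. This stops a missed call from looking like a branch. Systematic errors can survive deep coverage and falsely link sites, so lower the 5% only if the added calls, pooled across all twelve patients, have the same substitution spectrum, without excess T>G.
- Mask homopolymers, especially around 310 and 16189, and distrust low-level calls recurring across patients, which often reflect errors or nuclear mitochondrial insertions.
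- Build nuclear trees from SNVs, copy number and purity, for example with PyClone-VI followed by Pairtree, and put a heatmap of mtDNA allele fractions beside each.

The informative variants are those shared by a subset of sites. One found in a single primary region and all metastases points to that region's lineage as the source, while metastases matching different regions suggest separate seeding. Absence is weaker evidence, because heteroplasmies can drift to loss. Keep mtDNA out of the nuclear clustering too, as its allele fractions don't translate into cancer cell fractions.

Watch for admixed normal liver, which is rich in mtDNA and accumulates its own control-region variants, notably at positions 60, 72 and 94. These can make separate metastases look related, so exclude them and sequence adjacent liver if you have it.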